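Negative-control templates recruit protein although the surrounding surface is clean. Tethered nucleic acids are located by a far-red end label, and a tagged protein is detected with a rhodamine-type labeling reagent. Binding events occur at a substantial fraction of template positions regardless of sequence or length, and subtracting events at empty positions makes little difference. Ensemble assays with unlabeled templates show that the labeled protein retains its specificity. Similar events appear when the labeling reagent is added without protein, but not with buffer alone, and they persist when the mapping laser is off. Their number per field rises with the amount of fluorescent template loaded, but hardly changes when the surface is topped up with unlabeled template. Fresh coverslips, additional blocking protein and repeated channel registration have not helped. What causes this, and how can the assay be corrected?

The likeliest cause is that the rhodamine reagent sticks to the far-red dye on the template, as Atto565-Tris-NTA can with Atto633. The events need no protein and scale with fluorescent template rather than total nucleic acid, which points to the end label as the binding site. Empty positions and unlabeled ensemble substrates lack that site, so neither control reveals it. Residual free reagent is probably the main contributor, although protein-bound dye may also stick.

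1. Keep the mapping dye out of the binding reaction. For duplex DNA, put a unique restriction site, such as NdeI, about six bases from the labeled primer's 5′ end, and biotinylate the other primer. Map the templates, digest in the chamber with the lasers off until spot loss plateaus, and wash before adding protein. Score against the saved positions, excluding spots that remain fluorescent. Alternatively, record binding on unlabeled templates, then locate them by hybridizing a fluorescent oligo to a shared docking site. Either way, use fiducial beads to correct drift. Bleaching the label beforehand is less dependable, because its remnants stay attached and may still stick.

2. Remove free reagent from the protein by size-exclusion chromatography, or by rebinding it to affinity resin and washing extensively. A single desalting spin often leaves some behind. Label with only about a 1.2- to 2-fold excess, and, for covalent labels, check for free dye by scanning an unfixed SDS gel before the front runs off.

3. If the mapping dye must stay and events remain, change the dye pair. Hydrophobic far-red labels such as ATTO 647N are particularly sticky, so try a sulfonated one such as Alexa Fluor 647, or a more hydrophilic protein label. Screen each pair with reagent alone on negative-control templates before committing protein. Adding 0.01 to 0.05% Tween 20 may also help.

The quickest confirmation is to tether a short oligo with and without the far-red dye at equal loading, then add reagent alone. Only the dye-bearing surface should show many events per field. To see whether conjugated dye contributes, compare the protein before and after repurification at the same protein concentration. A large drop implicates free reagent, whereas an unchanged rate calls for the first or third fix.

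The assay is corrected when negative templates approach the empty-position rate while specific templates still recruit. For existing data, use identically labeled negative templates as the background and interpret only the excess population of events.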